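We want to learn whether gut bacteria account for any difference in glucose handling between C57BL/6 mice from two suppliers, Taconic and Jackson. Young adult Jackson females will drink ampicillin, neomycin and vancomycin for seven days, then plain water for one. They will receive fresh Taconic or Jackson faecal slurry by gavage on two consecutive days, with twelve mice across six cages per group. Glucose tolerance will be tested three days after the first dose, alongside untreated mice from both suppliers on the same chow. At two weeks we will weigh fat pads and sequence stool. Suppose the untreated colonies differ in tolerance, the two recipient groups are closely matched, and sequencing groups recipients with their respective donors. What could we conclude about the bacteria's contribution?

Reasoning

Matched recipients would count against a bacterial contribution only if the two groups carried different, functioning communities on the day you tested them. Your sequencing comes about eleven days later, so the question is what state the mice are in on day three.

Some Jackson bacteria will survive the antibiotics and could regrow in both groups. However, recipients clustering with their donors argues against a lasting takeover, so I would set that aside. Six cages per group limits precision because cagemates share microbes, but a cage-level confidence interval will show whether you can exclude a gap as large as the one between suppliers.

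Drug carryover is harder to dismiss. Oral vancomycin and neomycin are barely absorbed, and antibiotic treatment enlarges the caecum and slows transit. If gut concentrations start at hundreds of micrograms per millilitre, even clearing ninety percent in a day leaves tens, enough to inhibit many donor organisms. Sensitive strains could be held back initially, then expand and produce donor-like stool by two weeks.

The mice also need time to recover. Depleting gut bacteria itself tends to improve glucose tolerance, and alters bile acids, short-chain fatty acids and GLP-1. Both recipient groups will be only four days off antibiotics, so that shared effect could mask a donor difference, while anything acting through fat gain or inflammation may take weeks. Your untreated Jackson mice could reveal a lingering disturbance, but cannot show that Taconic bacteria had time to act. Nor can later fat pad weights substitute for a glucose measurement.

You could therefore conclude that the colonies differ and that transfer produced no detectable difference at three days, but I am confident this would leave the bacterial contribution unresolved. The risk is a false negative from testing too early. Move or repeat the tolerance test to about four weeks, postponing fat pad collection accordingly, and sequence stool collected just before that test so that both measurements describe the same moment.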